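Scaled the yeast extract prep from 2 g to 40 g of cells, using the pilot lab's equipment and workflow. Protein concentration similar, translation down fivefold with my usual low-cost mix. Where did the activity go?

Most likely it was lost to heat and time during lysis and clarification. Twenty times more material cools and processes more slowly, and inactivated translation factors still count in a protein assay. I'd consider these causes, in order:

1. The lysate got warm or waited too long. A high-pressure homogeniser adds roughly 20 °C per 1,000 bar on each pass. Prechill it, cool the outlet, use one or two passes and keep the collected lysate below about 8 °C.

2. The new workflow removed something your mix needs. If it runs on glucose or a glycolytic intermediate such as fructose bisphosphate, it relies on the extract's enzymes and cofactors, and gel filtration, dialysis or diafiltration probably strips the latter. If the pilot workflow added or extended such a step, test a portion that has only been clarified. Adding back NAD and phosphate is unlikely to substitute, and extra NAD can lower yields in undesalted extract.

3. Buffer exchange or clarification changed. An overloaded column leaves inhibitors and shifts the salts, while a harder spin can pellet ribosomes. Keep G-25 loads below about 25% of bed volume, and match the original spin, allowing for rotor geometry.

4. The larger culture was short of oxygen or harvested late. Harvest in exponential growth and chill promptly.

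Before making more, run old and new extracts with both your usual mix and 25 mM creatine phosphate plus 0.25 mg/mL creatine kinase, each across a short magnesium series. Use mRNA to take transcription out of the comparison. If creatine phosphate closes the gap, the translation machinery is fine and energy metabolism is at fault, so try skipping buffer exchange before giving up your low-cost mix. If magnesium or desalting an aliquot again closes it, fix the buffer exchange. Either result means this batch is probably usable, though in the first case with creatine phosphate.

If nothing rescues it, take 2 g from the next large harvest through your bench method, and finish small samples the bench way after each pilot step. A poor bench control points to the culture, and otherwise the first drop identifies the damaging step. Meanwhile, pooled small preps will keep you supplied.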